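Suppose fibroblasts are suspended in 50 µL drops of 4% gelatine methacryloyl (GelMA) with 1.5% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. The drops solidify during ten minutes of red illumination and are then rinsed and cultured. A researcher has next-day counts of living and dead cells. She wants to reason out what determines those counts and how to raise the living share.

Roughly, injury accumulates as free DMA concentration × time × a factor that rises steeply with temperature.

A network forms at low conversion, so concentration can stay high after setting. Removal requires diffusion, so haste cannot eliminate the time. Warm rinsing meanwhile raises the third factor.

It follows that temperature must stay low until concentration falls. Cure at 4 °C, rinse twice for ten minutes in 3 mL at 4 °C, refresh the medium, and then warm.

Cooling beforehand also orders gelatine chains, sometimes stiffening the gel, so keep that interval uniform and measure stiffness.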